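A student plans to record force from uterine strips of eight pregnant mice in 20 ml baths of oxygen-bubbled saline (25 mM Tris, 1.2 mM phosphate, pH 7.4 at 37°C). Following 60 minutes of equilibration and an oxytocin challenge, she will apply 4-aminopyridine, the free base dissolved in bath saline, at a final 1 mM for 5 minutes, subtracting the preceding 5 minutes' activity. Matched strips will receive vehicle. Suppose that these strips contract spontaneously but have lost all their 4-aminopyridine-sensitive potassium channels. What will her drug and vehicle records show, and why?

4-Aminopyridine normally excites uterine muscle by blocking voltage-gated potassium channels. Less outward current means more depolarisation, more calcium entry and stronger or more frequent contractions. If those channels are absent, that route is closed. Spontaneous contractions can continue because calcium channels, the contractile machinery and other potassium channels remain.

The free base does raise the question of whether the drug could stimulate the strips simply by making the bath alkaline, since uterine force is sensitive to pH. With a pKa of about 9, nearly all of it will take up a proton, consuming roughly 1 mM of acid. However, Tris has a pKa near 7.75 at 37°C, so the bath holds roughly 17 mM protonated Tris and 8 mM base. Converting 1 mM of one into the other raises the pH by only about 0.08, and the phosphate trims that slightly. A substantial alkaline response would need a much larger dose or a weaker buffer.

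Subtracting the preceding five minutes removes each strip's own baseline, and the matched vehicle strips account for drift and the disturbance of making an addition.

Her drug and vehicle records should therefore look essentially alike. Both will show continuing spontaneous contractions and a normal response to oxytocin, and the baseline-subtracted activity will scatter around zero in both, because the drug has no channels left to block.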